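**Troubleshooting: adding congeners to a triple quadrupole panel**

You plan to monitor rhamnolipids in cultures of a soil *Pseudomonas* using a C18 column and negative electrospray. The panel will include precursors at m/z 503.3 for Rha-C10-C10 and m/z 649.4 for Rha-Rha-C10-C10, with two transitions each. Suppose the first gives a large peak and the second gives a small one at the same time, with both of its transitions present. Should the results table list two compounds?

**Problem.** Transitions identify an ion after it leaves the source, so they cannot show that the molecule was in the vial. In positive electrospray, extracts of an Arctic *Pseudomonas* give weak di-rhamnolipid signals under mono-rhamnolipids with matching chains, yet NMR of the purified peaks detects only mono-rhamnolipid. Sugar transfer in the source is the likely cause. Whether this extends to negative mode or other strains is unsettled, so start with the same precaution and check your instrument.

**Action.**
1. Inject mixed mono- and di-rhamnolipid standards, and adjust the gradient until they separate.
2. Run the extract on that gradient at similar mono-rhamnolipid loading.
3. Widen the acquisition windows to record 649.4 across both retention times.
4. Inspect the standard run. A small 649.4 response under the resolved mono-rhamnolipid indicates that your instrument makes the heavier ion.

**Reporting.** Count di-rhamnolipid if it has its own peak at its standard's time. If its weak signal lies only under the 503.3 peak, do not dismiss 503.3 as a fragment. Report Rha-C10-C10 and flag 649.4 as a suspected artifact.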